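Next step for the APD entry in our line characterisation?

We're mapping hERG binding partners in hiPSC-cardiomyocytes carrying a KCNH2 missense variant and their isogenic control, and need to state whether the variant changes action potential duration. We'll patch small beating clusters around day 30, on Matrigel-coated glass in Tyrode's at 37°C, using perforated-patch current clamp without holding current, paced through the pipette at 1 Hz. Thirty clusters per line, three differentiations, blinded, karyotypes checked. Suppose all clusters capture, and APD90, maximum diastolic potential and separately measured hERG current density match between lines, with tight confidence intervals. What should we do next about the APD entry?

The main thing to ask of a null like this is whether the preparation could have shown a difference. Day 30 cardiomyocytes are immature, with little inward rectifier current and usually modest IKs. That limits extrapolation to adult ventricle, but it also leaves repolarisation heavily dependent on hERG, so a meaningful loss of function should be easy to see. But would a change in gating be as easy to see? Equal current density says nothing about how quickly hERG closes, and that helps set the voltage late in diastole, well after the maximum diastolic potential. Your clusters beat by themselves, and every paced beat arrives before they finish depolarising towards their own threshold. Any difference that develops in that last stretch goes untested.

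That only shows that paced and spontaneous results need not agree. It is from other people's recordings, in very few lines, that we know they sometimes do disagree, with APD differing only when the cells are left unstimulated. The starting voltage is the probable cause.

So compare spontaneous APD90 before completing the entry. Take one to two minutes of unstimulated activity per cluster, and analyse APD90, take-off potential and upstroke velocity, allowing for cycle length. Faster pacing is no substitute, as it risks dropping the clusters with the longest action potentials. Report the spontaneous and 1 Hz results side by side.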